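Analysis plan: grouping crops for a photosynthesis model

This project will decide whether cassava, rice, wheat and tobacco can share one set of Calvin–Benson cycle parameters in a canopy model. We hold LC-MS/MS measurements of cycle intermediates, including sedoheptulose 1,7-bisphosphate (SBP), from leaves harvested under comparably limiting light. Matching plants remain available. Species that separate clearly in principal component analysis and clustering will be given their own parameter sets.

Decision rule. A species will count as distinct only if it separates both with and without SBP. Around half of cassava's apparent SBP may take no part in photosynthesis, so this one variable could prompt a needless model. Internal standards cannot detect an inactive pool or an indistinguishable compound.

Sensitivity analysis. We will run both versions per unit fresh weight, chlorophyll and protein, and as carbon shares (amount times carbon number, divided by the sum of those products). Excluding SBP includes removing its ratios and recomputing that sum. Agreement among normalisations alone will not validate SBP.

Model inputs. Before fitting to SBP, we will follow ¹³CO₂ incorporation in each crop from ten seconds to sixty minutes under growth conditions, correcting for natural abundance. Totals will stand where SBP labels like neighbouring intermediates. Where it alone plateaus low, each pool will be scaled by 1 − m₀, with m₀ its unlabelled fraction at the plateau. Because this assumes one fully renewed pool and one inert pool, we will present scaled and unscaled fits. No factor will be transferred between crops or cultivars.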